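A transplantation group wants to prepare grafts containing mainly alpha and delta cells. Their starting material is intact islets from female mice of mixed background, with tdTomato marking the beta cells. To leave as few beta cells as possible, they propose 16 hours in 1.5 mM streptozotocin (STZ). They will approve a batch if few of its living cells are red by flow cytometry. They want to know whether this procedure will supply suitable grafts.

The detail that stands out is 1.5 mM for 16 hours, an exposure that can kill almost an entire mouse islet.

**Question 1. Why might the non-beta cells be lost?**

STZ enters beta cells through GLUT2, but this predicts selectivity only within a narrow range. Expect preferential beta-cell loss near 1 mM and death of nearly everything at 1.5 mM. Whether the other cells suffer direct toxicity or die as the islet collapses is unknown. The proportion of red cells among survivors cannot reveal how many useful cells remain.

**Question 2. What should the group measure?**

Rest the islets for 24–48 hours. Expose 70–100 per condition to vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved STZ for 16 hours. Add a 1.5 mM condition with 10 micromolar olaparib from three hours before STZ onward, which should show that protection is detectable. Image for disintegration, disperse with trypsin, and combine with the supernatant to recover shed cells. Add counting beads and a viability dye brighter than beta-cell autofluorescence. Exclude debris, then count living red cells, living non-red cells and all dead cells. The dead cannot be typed because they lose tdTomato.

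**Question 3. How should they choose the dose?**

Express each living group as a percentage of all cells, including the dead. Then calculate:

Relative survival = living percentage after STZ ÷ living percentage in vehicle.

This requires comparable recovery, which the beads check. Choose a concentration that reduces beta survival while leaving non-beta survival close to one, and go lower if both fall. If too many beta cells remain, consider sorting, since more STZ may destroy the graft. The suggested doses rest on limited work in male C57BL/6 islets in 11 mM glucose and 10% serum, so this group must locate its own window.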